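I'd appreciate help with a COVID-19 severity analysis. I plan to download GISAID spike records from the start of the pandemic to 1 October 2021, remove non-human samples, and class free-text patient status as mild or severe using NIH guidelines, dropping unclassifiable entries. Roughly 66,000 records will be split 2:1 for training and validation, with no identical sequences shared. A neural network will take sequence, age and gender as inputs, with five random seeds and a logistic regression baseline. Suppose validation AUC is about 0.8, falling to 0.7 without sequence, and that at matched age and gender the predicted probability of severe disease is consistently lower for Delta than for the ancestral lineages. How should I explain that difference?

I first ask what separates a Delta record from an ancestral one besides its spike. Ancestral records come mostly from 2020, when almost nobody was vaccinated, treatment was still developing and scarce early tests went to the sickest patients. Delta records come mostly from mid-2021, when many older people were vaccinated, some had been infected before, and community testing captured far more mild cases. Spike sequence is an excellent marker of date, so the network can learn all of this without being given a calendar.

Could that be large enough to reverse a real difference? Vaccination reduced the risk of severe disease several-fold. As a rough illustration, a variant that doubled the risk, sampled in people whose risk had fallen fourfold, would look half as dangerous. Matching on age and gender doesn't cancel this, since a seventy-year-old in August 2021 was often far better protected than one in April 2020.

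I also wonder who supplied the labels. Only a small, selected share of GISAID records has usable patient status, and hospital laboratories submit very different cases from screening programmes. As contributors change, lineage becomes a marker of source too. A random split preserves both biases in validation, even without shared sequences, and logistic regression would inherit them. The AUC gain from 0.7 to 0.8 therefore shows that sequence predicts the recorded label, without showing why.

I would explain the lower Delta predictions as most likely reflecting changes in immunity, care and sampling. They don't show that Delta is intrinsically milder, and it is generally understood to be more severe in unvaccinated people. I would fit a baseline with age, gender, date and location, see how much sequence still adds, and compare lineages within the same weeks and submitting laboratories, accounting for vaccination where possible. I expect Delta's apparent advantage to shrink or reverse. Where Delta and ancestral lineages barely overlap in time, these records cannot separate variant from period.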